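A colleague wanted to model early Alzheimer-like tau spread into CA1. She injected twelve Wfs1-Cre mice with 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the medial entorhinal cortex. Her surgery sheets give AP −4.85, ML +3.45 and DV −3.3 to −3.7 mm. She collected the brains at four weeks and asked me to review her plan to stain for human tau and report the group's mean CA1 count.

That mean would be reported as CA1-selective spread when it probably blends two destinations. Wfs1-positive layer II neurons are known for projecting to CA1, but the driver spares the dentate gyrus only with dorsal injections. At her coordinates, DV −3.3 should give tau in CA1 and the subiculum, with little in the dentate. DV −3.7 should give dentate tau with weaker CA1 labeling, even when Cre works properly. I recommend four steps.

1. Pair each depth with its prediction, and use DV −3.3 for future CA1 cohorts.

2. Calibrate placement. Pilot both depths with a Cre-dependent reporter, co-stain for Wfs1 and reelin, and see whether axons end in CA1 stratum lacunosum or the dentate molecular layer. In the existing brains, have someone blind to the hippocampal staining map each injection's center and ventral extent and classify it as dorsal or ventral. Never pool the classes.

3. Measure both subfields in serial sagittal sections from about 0.9 to 3.2 mm lateral. Count somata with at least twice the human tau signal of negative neurons in the same image, and divide by subfield area. For each mouse, subtract dentate density from CA1 density. Expect a positive value dorsally and, less confidently, a negative one ventrally.

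4. Verify transfer. In additional mice collected at one week, tau should be largely confined to entorhinal neurons. Because CA1 also expresses Wfs1, use in situ hybridization to find stray viral expression. After dorsal injections, expect cells with transgene RNA to amount to roughly one in twenty tau-positive CA1 cells. The dentate lacks Wfs1, so somatic tau there supports transfer.

Evidence for the depth effect is thin, and it establishes no fixed ratio or sharp boundary. She should recalibrate if age, volume or serotype changes. These predictions do not apply to pan-neuronal promoters, which label both pathways even dorsally.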